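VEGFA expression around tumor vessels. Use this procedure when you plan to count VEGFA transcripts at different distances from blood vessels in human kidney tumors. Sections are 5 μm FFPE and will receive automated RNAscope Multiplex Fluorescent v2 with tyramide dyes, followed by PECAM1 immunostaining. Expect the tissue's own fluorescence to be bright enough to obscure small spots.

Background is usually bleached during pretreatment, but alkaline peroxide before hybridization impairs RNAscope staining. Support for this is anecdotal.

1. Hybridize, complete AMP1–3 and rinse briefly in PBS. Bleaching at this point leaves kidney tumor spots that software can count.
2. Place slides flat in PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide, on a white lightbox, for 30 minutes. Use a clear dish so that light reaches the tissue.
3. Rinse well with sterile deionized water and wash buffer to prevent carryover.
4. Only now apply HRP reagents and fluorophores, followed by the PECAM1 stain, because the bath can destroy dyes.
5. On first use, run POLR2A and dapB on adjacent bleached and unbleached sections, since the fraction of signal retained is unknown. Image and analyze them identically, and subtract dapB from POLR2A to discount specks. Confirm that PECAM1 still stains too.
6. If counts drop, try less time at the same position and recheck, as shorter exposures are unproven. If background falls, counts hold and dapB is clean, adopt the 30 minutes.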